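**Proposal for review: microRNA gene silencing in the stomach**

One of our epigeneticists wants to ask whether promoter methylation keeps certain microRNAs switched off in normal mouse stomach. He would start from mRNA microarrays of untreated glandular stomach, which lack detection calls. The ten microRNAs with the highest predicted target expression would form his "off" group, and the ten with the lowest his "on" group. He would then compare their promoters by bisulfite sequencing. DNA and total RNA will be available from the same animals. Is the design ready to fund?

The design needs a different way of choosing the "off" group. In mouse tissues on microarrays, microRNAs with targets raised relative to all predicted targets are not detectably scarcer than microRNAs with unshifted targets. His supposedly silent group could therefore contain well-expressed microRNAs. If both groups proved equally methylated, he might dismiss methylation without ever having compared silent genes with active ones.

The "on" group has a better footing, because lowered targets mark higher average abundance in mouse and human tissues other than heart. He should select its candidates as follows.

1. Lacking detection calls, keep genes above the median signal.
2. Take conserved seed predictions from TargetScan, collect microRNAs into families with a common recognition seed, and drop families with 50 or fewer expressed targets.
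3. Set all expressed predicted targets as the background. Run one-sided Wilcoxon rank sum and Welch t-tests for lower log expression in each family, counting p < 0.1 as a pass.
4. Calculate each family's number of targets under the background median divided by its number over that median. Pass the highest ratios, taking about as many families as the tests pass.
5. Carry forward families that pass by at least two of the three routes.

These remain candidates. The screen matches known expression only modestly and admits some scarce microRNAs. It also cannot separate family members, which matters here because relatives can be transcribed from different promoters. Nor can the families that fail supply the "off" group, since a third or more of known microRNAs are missed overall in mouse brain, liver and skeletal muscle.

He should measure individual microRNAs in the stomach RNA with validated RT-PCR assays, filling the "on" group with confirmed candidates and the "off" group only with microRNAs that read low. Fund those assays now, and release the bisulfite budget once both groups rest on measured levels.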